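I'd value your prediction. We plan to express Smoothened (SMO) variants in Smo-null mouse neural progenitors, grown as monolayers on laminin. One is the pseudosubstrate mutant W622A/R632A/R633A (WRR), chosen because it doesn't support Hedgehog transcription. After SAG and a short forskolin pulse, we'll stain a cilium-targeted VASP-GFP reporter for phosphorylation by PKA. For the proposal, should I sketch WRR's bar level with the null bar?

I wouldn't commit to that. You would be drawing a local kinase measurement from what you know about gene expression, several steps away. A mutation can abolish the distant response while leaving the nearer readout intact, because the two tests may ask different things of the protein.

In NIH/3T3 fibroblasts, WRR can suppress ciliary phospho-VASP while failing to induce Gli1. It may retain some inhibition, the reporter may miss a partial defect, or another step may be broken. If progenitors behave similarly, your bar is much too tall, and a real low value could be mistaken for rescue of signalling. I can only suspect that they will, since the evidence is thin and other labs' findings are mixed even before you change cell type.

Give transcription and the reporter separate predictions: Gli1 uninduced, phospho-VASP possibly as low as wild type. Then settle it with null, wild-type, WRR and A635S progenitors, measuring both readouts at matched ciliary SMO levels. A635S, built to make the pseudosubstrate a substrate, is the mutation that weakens suppression in fibroblasts, so it is your best candidate for a taller bar. Start with 100 nM SAG for 24 hours and 100 nM forskolin for 15 minutes, retitrate forskolin to an intermediate response, and confirm that H89 blocks it.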